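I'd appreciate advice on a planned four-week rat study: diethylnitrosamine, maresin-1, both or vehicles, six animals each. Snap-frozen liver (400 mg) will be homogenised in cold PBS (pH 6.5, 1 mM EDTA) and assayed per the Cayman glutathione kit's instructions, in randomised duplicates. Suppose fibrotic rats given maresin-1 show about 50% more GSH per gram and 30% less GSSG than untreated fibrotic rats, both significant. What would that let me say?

The kit uses glutathione reductase and DTNB to measure total glutathione. GSSG is measured separately after masking GSH with 2-vinylpyridine, and GSH is obtained by subtraction. Cold, mildly acidic buffer with EDTA slows oxidation and breakdown, and the kit's deproteination step removes the enzymes that consume glutathione.

Could uneven loss during the assay create your result? Untreated samples would have to lose about a third of their GSH relative to treated ones, which is implausible with this preparation and randomised duplicates. Simple loss would also lower both forms, whereas yours move in opposite directions. Slight oxidation during handling can inflate absolute GSSG, but both groups share that handling, and it would barely dent the much larger GSH pool.

You could therefore say that maresin-1 improved hepatic glutathione redox status in diethylnitrosamine-treated rats, roughly doubling the GSH:GSSG ratio (1.5/0.7 ≈ 2.1), consistent with less oxidative stress. Calculate the ratio for each animal, and use the vehicle group to show how close it comes to normal and the maresin-1-only group to show whether healthy liver also responds.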